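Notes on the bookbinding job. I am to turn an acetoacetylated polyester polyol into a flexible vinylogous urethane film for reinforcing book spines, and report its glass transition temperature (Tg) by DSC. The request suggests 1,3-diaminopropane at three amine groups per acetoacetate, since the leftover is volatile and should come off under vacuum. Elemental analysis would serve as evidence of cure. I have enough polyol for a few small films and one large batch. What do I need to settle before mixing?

The feed matters most. In acetoacetylated branched polyglycerol, 1,3-diaminopropane at 2.4 or more amine groups per acetoacetate lowers Tg even after stripping. Nitrogen stays near one per acetoacetate meanwhile, so I cannot use elemental analysis as proof of cure. My polyester lies outside that established case, and I will not assume the excess is harmless.

In polyglycerol, 2,2′-(ethylenedioxy)bis(ethylamine) (EDO) and Jeffamine D230 give a plateau instead, roughly 50 to 70 °C below the best diaminopropane Tg. I want flexibility, so EDO at 1.2 amine groups, or 0.6 molecules, per acetoacetate is my first choice.

To answer the request, I will also make small diaminopropane films at 1.2 and 3. I will cure and strip them identically, compare second-heating Tg at 10 °C/min, and look for extra infrared bands at 1739 and 1238 cm⁻¹. If the excess lowers Tg or brings up those bands, I will have that feed struck from the request. I will mix the large batch with EDO at 1.2 and report its own Tg.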